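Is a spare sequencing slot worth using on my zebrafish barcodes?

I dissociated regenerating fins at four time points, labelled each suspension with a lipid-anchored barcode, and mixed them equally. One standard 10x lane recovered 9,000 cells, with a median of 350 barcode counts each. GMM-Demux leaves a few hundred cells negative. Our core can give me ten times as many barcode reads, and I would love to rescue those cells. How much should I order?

Hold the order and run your existing counts through deMULTIplex2 or demux_tags from CellBouncer. Around 100 counts per cell is usually enough, although a very noisy library may gain from more.

With GMM-Demux, and also HTODemux, moving into the thousands can leave you with fewer usable cells. Some negatives get rescued, but good singlets start being rejected as doublets. Your real doublets formed at capture, and sequencing cannot create more.

Work out what you should see. At 0.8% per thousand cells, your lane holds about 7.2% doublets. Barcodes expose only pairs from different samples, so multiply by one minus the sum of squared sample shares. For four equal samples, that gives 7.2% × 0.75, or 5.4%. Be suspicious of results far above or below this, and of a growing unassigned group.

The depth effect has limited support, and nobody can quote you an optimum for fins. To look for it, thin your reads in triplicate to several levels between 0.1% and 50%, then compare two callers on the same cells. A flat doublet curve today does not guarantee one at tenfold depth.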